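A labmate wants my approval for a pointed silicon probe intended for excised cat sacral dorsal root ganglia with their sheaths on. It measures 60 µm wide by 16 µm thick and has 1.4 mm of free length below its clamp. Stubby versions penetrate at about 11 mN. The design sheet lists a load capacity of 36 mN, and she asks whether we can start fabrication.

Her threefold margin exists only if the tip stays pinned (effective length factor K = 0.7). On a rounded, movable ganglion it may slip, so I need K = 2 before counting any margin.

Using her dimensions and E = 169 GPa, the buckling load π²Ewt³/[12(KL)²] falls about eightfold, to 4.4 mN. That is well below the puncture force. Capacity grows with thickness cubed, so reaching 11 mN takes 22 µm. I will ask her to remeasure the force at that thickness, recalculate with K = 2, and then add an allowance for scatter.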